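Among Arabidopsis plants infected with Verticillium fungus, the least stunted families can be the most colonised. Development speed probably links the two, since fast families tend both to keep their height and to admit more fungus. Choosing healthy-looking plants can thus favour susceptibility.

In brain imaging, regions where nerve fibres fan out also tend to have less myelin insulation. An MRI effect calculated for fanning alone carries a density effect too, and can be confidently misread. In each case, one number blends two influences.

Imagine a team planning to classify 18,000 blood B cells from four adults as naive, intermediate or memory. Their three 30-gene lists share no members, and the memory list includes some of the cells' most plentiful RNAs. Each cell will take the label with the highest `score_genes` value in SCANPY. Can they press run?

These lists vary in abundance as well as meaning, and a score responsive to both can crown the wrong one. The software subtracts background genes from the same expression bin, but the highest genes tower over their bin-mates. As quick development seems to flatter a plant, plentiful RNA flatters the memory list, which may claim all three states despite sharing no markers.

The team should start with Adjusted Neighborhood Scoring, which matches background closely. They should pool the samples, rank genes by mean log-normalized expression, and omit markers in the top 50. Each remaining marker is scored against the 100 consecutive off-list genes nearest its own average. Before labelling, they should confirm that each list averages near zero across all cells.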